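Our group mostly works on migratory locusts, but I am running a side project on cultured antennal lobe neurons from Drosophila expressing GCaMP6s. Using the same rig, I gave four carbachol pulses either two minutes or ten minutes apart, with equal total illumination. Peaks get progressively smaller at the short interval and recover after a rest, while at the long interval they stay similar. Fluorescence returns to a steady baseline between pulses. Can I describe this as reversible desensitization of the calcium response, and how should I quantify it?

Yes, that is a reasonable reading, and a standard analysis will do. Declining peaks can mislead when cultured locust neurons are bath-loaded with AM ester dyes, since those cells move several such dyes into compartments and out of the cell. That calls for trying Cal-520 AM and checking it with an ionophore. Your fly neurons make their own indicator, a cytosolic protein, so there is no loaded dye to lose. Work with the movies you have.

First, outline the cell bodies and remove the background from each image, using an empty patch of coverslip. Take the mean fluorescence before the first application as F₀ and calculate (F − F₀)/F₀ over time.

Next, find the height of every response above its own prestimulus level. Express the heights as fractions of that cell's first response, and plot them against pulse number for both intervals.

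Then summarize the decline in each cell as 100 × (1 − fourth response/first response). Summarize recovery as 100 × (response after rest/first response). State how long the rest lasted, and use one minimum first-response threshold for all cells so that tiny denominators do not dominate.

Finally, test whether the decline differs between the two schedules. Neurons in one dish share a perfusion history, so use dish averages or a mixed model that includes dish and culture date. Report the difference with its uncertainty and show example traces.

Your design deals with the main alternatives. Both schedules received the same amount of light, the resting signal holds steady, and the responses come back, all of which argue against bleaching or deteriorating cells. Keep your wording, "desensitization of the calcium response," because imaging alone does not distinguish changes at the receptor from changes in downstream calcium channels or stores.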